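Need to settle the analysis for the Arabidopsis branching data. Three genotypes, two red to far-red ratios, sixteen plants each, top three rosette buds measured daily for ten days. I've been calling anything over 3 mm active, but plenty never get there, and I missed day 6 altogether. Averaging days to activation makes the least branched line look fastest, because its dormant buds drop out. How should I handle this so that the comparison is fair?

Treat it as time-to-event data, keeping buds that never pass 3 mm as right-censored at day 10. They then count as still inactive, which removes the bias in your average. Day 6 needs no imputation: a bud below threshold on day 5 and above it on day 7 activated within that interval.

I'd fit a discrete-time survival model. Give each bud one row per observation interval until it activates or observation ends, with days 5 to 7 as a single interval. Use a binomial mixed model with a complementary log-log link, including interval as a factor, bud position, genotype, light and genotype by light. Add plant as a random effect, since its three buds aren't independent. In R, glmer in lme4 does this, and the interaction tests whether the genotypes respond differently to red to far-red ratio.

Plot cumulative activation for each group and report the proportion active by day 10 with confidence intervals. Give median times only where at least half the buds activated.

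If the model won't converge, as can happen when a group barely activates, compare active buds per plant (0 to 3) at day 10 with permutation tests. Elongation rate is a useful extra, labeled as applying only to active buds. Keep 3 mm as your main threshold, and check that the conclusions hold at 2 and 5 mm.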